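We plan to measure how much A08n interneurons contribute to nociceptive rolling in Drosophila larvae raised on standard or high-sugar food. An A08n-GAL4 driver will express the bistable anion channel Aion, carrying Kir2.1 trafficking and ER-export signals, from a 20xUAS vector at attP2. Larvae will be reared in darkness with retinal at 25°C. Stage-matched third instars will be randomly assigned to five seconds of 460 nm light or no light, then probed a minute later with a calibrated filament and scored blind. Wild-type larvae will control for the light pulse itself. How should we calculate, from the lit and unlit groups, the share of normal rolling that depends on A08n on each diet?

The natural estimate is (U − L)/U, where U and L are the rolling probabilities of unlit and lit Aion larvae. It requires A08n to be silent in the lit group and normal in the unlit group.

The first condition is plausible. Aion stays open for many minutes, so little conductance should decay in one minute. Blue light is itself aversive, but the wild-type comparison measures any lingering effect, while stage matching handles the developmental delay on high sugar.

The second condition is less secure. A small larval neuron with an input resistance near a gigaohm has only about 1 nS of resting conductance. A 20xUAS construct with enhanced trafficking might, as a guess, supply tens of nanosiemens when fully activated. Just a few percent of that would rival the resting conductance. Whether Aion leaks this much in darkness is uncertain, but a bistable channel also accumulates openings over minutes, so even dim light during sorting and probing could suffice. Dark rearing excludes neither route, and comparing lit with unlit wild types cannot reveal them.

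The resulting error could be large. Suppose normal rolling is 60%, unlit Aion larvae roll at 40%, and lit ones at 30%. The simple formula gives 25%, although the true share is 50%. If sugar alters excitability or expression, this bias need not cancel between diets. Unlit wild types offer a rough baseline, but genetic background can also shift rolling appreciably.

The lit and unlit groups alone therefore risk understating the contribution of A08n. Add background-matched driver-only and effector-only controls on each retinal-supplemented diet, and handle all larvae under dim far-red light. Provided those controls agree and the pulse alone has no effect, calculate the share as (C − L)/C, where C is their rolling probability on that diet, with intervals bootstrapped over rearing vials. This reduces to the simple formula only if U proves close to C.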